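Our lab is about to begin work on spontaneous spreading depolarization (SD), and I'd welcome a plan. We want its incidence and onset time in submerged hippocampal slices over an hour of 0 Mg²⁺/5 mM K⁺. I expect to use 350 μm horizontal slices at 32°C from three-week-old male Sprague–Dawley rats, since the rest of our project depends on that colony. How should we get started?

A quick run could persuade you that this solution doesn't cause SD, or that your slicing is poor, when the likelier explanation would be the animal. Young male Sprague–Dawley slices show little or no SD even with flow on both sides, though about 75% have seizure-like events. Young C57BL/6 mouse slices reach about 80% SD incidence with that dual flow, falling to about 20% when only the top is perfused. The species gap seems to hold at three weeks too, but that rests on informal observation.

Because you depend on rats, test this before investing in a change.

1. Borrow a dual-flow chamber. With one-sided flow, even mice would make a weak positive control.

2. Cut about six rat slices and six from age-matched C57BL/6 mice, all horizontal and 350 μm thick, drawing on several animals.

3. Alternate the species in the chamber, delivering 0 Mg²⁺/5 mM K⁺ at 5–7 mL/min and 32°C.

4. Take a full hour of DC recording from CA3 in each slice. SD typically comes once, at no predictable moment, with a mean onset near thirty minutes.

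5. Count a slowly resolving negative shift of a few millivolts as SD. Log burst trains with little shift separately as seizure-like events.

If SD is missing in both species, examine flow, slice viability and the DC recording before concluding anything. If your rats do produce it, keep them and size the project from the rate you see.

If it appears only in mice, let your question decide. Where epileptiform activity would answer it, first try seizure-like events as your main outcome in rats under dual flow. Where it must be rat SD, try a true interface chamber, although spontaneous events may be rare there and, anecdotally, can take two hours. Focal potassium is another route if triggered SD will do. Where SD must be both spontaneous and in a submerged slice, commit to mice with dual flow.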